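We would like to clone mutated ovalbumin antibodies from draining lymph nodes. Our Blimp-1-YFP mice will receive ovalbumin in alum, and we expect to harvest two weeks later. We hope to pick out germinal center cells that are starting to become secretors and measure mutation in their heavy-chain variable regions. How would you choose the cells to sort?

Most people would begin with GL7-positive germinal center cells and pick the YFP-positive ones. In Prdm1-GFP heterozygote spleens ten days after sheep red cell priming, that misses mutated, reporter-bright cells with little or no GL7. Your reporter, tissue, antigen and timing differ, so treat this as a reason to check your nodes.

Gate B220-positive, IgD-low, CD95-positive cells and view GL7 against YFP, setting the threshold with wild-type germinal center cells. Provisionally retain GL7-positive reporter-expressing cells plus bright cells low or negative for GL7. Provisionally reject GL7-negative dim cells and B220-intermediate, CD138-positive plasma cells, which are mostly unmutated in that spleen setting.

Count every fraction, then index-sort and sequence a few dozen cells across the retained and rejected groups, including GL7-low dim cells. Calculate percent mutation as 100 times germline mismatches divided by bases assessed, and compare with follicular B cells and YFP-negative germinal center cells.

Run that small check before the cloning sort, and add the GL7-poor bright fraction if it proves mutated and large enough to matter.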